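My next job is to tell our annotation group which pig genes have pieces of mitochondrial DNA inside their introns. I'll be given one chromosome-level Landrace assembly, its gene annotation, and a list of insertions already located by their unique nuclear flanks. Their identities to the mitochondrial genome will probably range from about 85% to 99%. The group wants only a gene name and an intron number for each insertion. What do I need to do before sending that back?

The high identities remind me that certain pig insertions are about 2% diverged from mitochondrial DNA in some assemblies and about 10% in most. If I were calculating ages, that could make one look five times too young, and I would compare many assemblies first. But I'm only reporting where insertions sit. The flanks fix the location, and the insertion is there at either identity, whatever lies behind the difference. I'll intersect the coordinates with the annotated introns and send the list.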